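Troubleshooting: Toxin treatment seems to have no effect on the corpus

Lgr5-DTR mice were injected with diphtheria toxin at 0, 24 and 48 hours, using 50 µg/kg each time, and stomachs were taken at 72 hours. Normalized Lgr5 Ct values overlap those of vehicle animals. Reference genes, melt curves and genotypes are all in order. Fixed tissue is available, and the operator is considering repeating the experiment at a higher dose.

Leave the dose alone until you have counted chief cells. Under these conditions, Lgr5 mRNA can sit at control levels even when almost none remain.

The likely explanation is that Lgr5 responds to Wnt signaling. Losing chief cells raises stromal R-spondin 3 (Rspo3), which probably drives Lgr5 up in the cells left behind. Three days is long enough for this to offset the loss completely. Switching to in situ hybridization will not settle matters, since transcripts appear in the residual gland and isthmus.

Work through these steps.

1. Use tissue fixed about 24 hours after the last injection. Markers begin to reappear by three days, and a week can bring full recovery.
2. Perform immunofluorescence for gastric intrinsic factor (GIF), adding GSII lectin and Ki67. The GIF result carries the decision.
3. In matching corpus areas from both groups, count GIF+ cells in glands cut vertically from surface to base. List GIF+GSII+ cells separately, as they may be transitional or regenerating.
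4. Calculate each mouse's depletion as 1 − (GIF+ cells per gland ÷ mean for vehicle mice).
5. Accept animals whose basal GIF+ cells are almost gone, provided controls stain normally. There is no established cutoff, so set yours from a pilot, beginning around 80–90%.
6. Confirm on a histological stain that chief cells are physically missing, and look for increased Ki67 in neighboring survivors.
7. Test the existing cDNA for Gif, which should decrease, and Rspo3, which should increase.

If these findings agree, the ablation succeeded despite the flat Lgr5. If the GIF+ compartment is intact, investigate toxin activity and delivery.

This advice rests on sparse evidence, and not every laboratory sees the same pattern. Other schedules, organs, injuries or Rspo3 deficiency may change it, and Lgr5 can fall after high-dose tamoxifen. Follow Lgr5 and GIF together over a short time course to learn what holds in your hands.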